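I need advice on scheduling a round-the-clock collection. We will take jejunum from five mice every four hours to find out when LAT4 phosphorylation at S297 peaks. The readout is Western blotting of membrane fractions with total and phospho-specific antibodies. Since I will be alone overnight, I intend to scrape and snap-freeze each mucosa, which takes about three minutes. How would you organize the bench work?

Isolate washed, intact villi at every time point. Scrapings can yield LAT4 too degraded to quantify, probably because damaged cells encounter digestive enzymes, whereas daily phosphorylation changes remain detectable after the slower isolation.

Keep everything ice-cold, with protease and phosphatase inhibitors. Wipe the opened jejunum gently and wash pieces three times in calcium- and magnesium-free PBS. Allow 30 minutes of rotation with 2 mM EDTA, invert in fresh PBS to free the villi, and pellet them before lysis. The benefit is unquantified, so confirm full-length LAT4 in a daytime rehearsal.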